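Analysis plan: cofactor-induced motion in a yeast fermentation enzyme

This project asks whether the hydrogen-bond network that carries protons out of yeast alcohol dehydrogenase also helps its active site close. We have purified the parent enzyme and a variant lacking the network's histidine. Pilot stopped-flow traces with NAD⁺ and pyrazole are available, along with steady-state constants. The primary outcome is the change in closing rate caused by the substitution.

The customary analysis extrapolates to infinite pyrazole and labels the plateau closure, but this eliminates only the wait for binding. Subsequent first-order deprotonation and adduct formation remain, and removing the histidine may make them rate-limiting without spoiling the exponential fits.

We will therefore compare pyrazole with trifluoroethanol (no adduct) and caprate (no proton to lose), after confirming that each binds and that tryptophan fluorescence reports closure in yeast enzyme. For both proteins, rates across NAD⁺ (A) and trap (L) concentrations will be fitted to:

k_obs = k_lim[A][L]/(K_ia·K_L + K_A[L] + K_L[A] + [A][L])

Large losses in k_lim and k_lim/K_A confined to one trap will be assigned to its chemistry. Assuming traps bind after closure, they must share closure constants, so models requiring otherwise will be rejected. Agreement would validate the pilot assay.

The primary outcome will come from global numerical fitting of the fastest trap's curves, using species-specific fluorescence factors. Because this strategy has little validation and some trap limitation may persist, we will label it model-dependent and check implied dissociation constants against our steady-state values.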